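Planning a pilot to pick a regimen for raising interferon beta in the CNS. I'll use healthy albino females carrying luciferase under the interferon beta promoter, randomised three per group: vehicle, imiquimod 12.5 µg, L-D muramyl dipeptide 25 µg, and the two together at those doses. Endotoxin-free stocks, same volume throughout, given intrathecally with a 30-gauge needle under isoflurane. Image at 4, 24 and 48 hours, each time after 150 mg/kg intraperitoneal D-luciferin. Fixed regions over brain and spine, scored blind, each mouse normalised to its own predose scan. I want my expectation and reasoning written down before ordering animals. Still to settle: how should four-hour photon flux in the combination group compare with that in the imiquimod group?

The obvious expectation is higher flux with the combination. Imiquimod activates TLR7, which can induce interferon beta through MyD88 and interferon regulatory factors. L-D muramyl dipeptide is the active isomer for NOD2. It is probably a weak inducer alone, but it signals through RIP2 to NF-κB and MAP kinases, which feed the same promoter and commonly amplify TLR responses. Meningeal myeloid cells and microglia carry both receptors, and four hours allows luciferase to accumulate.

Could inflammation from the puncture hide the difference? It would have to drive the reporter nearly as hard as the agonists do, which is unlikely with a 30-gauge needle and endotoxin-free stocks. Every group gets the same puncture, volume and anaesthetic, and the vehicle mice will show that contribution, so it shouldn't alter the ranking.

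With three mice per group I'll get only a rough idea of the size of the gain, but the expectation holds: four-hour flux over brain and spine should be higher with the combination than with imiquimod alone.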